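An inactive control should match the working enzyme in everything except activity. Yet mutate the phosphorylated aspartate of the yeast lipid pump Drs2p, and both the pump and its partner subunit become scarce, possibly because they associate less well.

Likewise, Zymomonas bacteria lacking the catalytic part of ATP synthase seem a perfect blank for that enzyme. For unknown reasons, they also make ATP poorly by other routes, so the synthase can get too much credit. Both alterations take away more than was intended.

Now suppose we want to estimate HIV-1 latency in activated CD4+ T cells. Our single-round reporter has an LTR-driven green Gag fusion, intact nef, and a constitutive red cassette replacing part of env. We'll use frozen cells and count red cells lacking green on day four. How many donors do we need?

Before counting donors, ask what else that replacement touches, because one stretch of DNA can serve several functions. This stretch is also the tat/rev intron. A cassette there can deplete Tat, which drives transcription, and Rev, which exports the green reporter's RNA. Cells then look latent, and extra donors only make an inflated estimate more precise.

Laboratories differ on this, so first transfect reporter and parent, and compare spliced tat/rev RNA, normalized to gag. Prefer a cassette downstream of the second tat and rev exons, even though it costs Nef. Then base donor numbers on a pilot running beyond day five, comparing constructs at matched total infection, since latency falls as inoculum rises.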